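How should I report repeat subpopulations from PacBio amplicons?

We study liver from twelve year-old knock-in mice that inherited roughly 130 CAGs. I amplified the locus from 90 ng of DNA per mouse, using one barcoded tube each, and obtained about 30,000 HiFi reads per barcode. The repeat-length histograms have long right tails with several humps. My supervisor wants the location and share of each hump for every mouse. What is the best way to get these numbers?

Most people would fit a mixture to each histogram and bootstrap the reads for error bars. That measures only how well you sampled one tube of product. Humps among long expanded repeats can move and change height between PCRs, even with around 10,000 genomes added, and deeper sequencing cannot undo that.

Possibly few templates amplify. With N input copies, an amplifying fraction e and a peak share f, the sampling coefficient of variation is about 1/√(Nef). Neither DNA mass nor read count reveals e, so measure the variation.

1. Pilot about eight separately barcoded PCRs on a few livers. Resequence one product to isolate instrument noise.
2. Run at least three to five independent PCRs for every mouse, keeping their barcodes distinct. Increase this to n = (s/d)² if needed, where s is the pilot standard deviation and d is your desired standard error.
3. Get the inherited length and baseline width from early tail DNA. Neighboring stutter lengths are not separate populations.
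4. Normalize each histogram to its total, and add Gaussians until about 98% of the area is explained.
5. Match components across reactions, with a tolerance well below their spacing. Report mean position, height and area, their standard deviations, and how many reactions showed each.
6. Flag humps that come and go or vanish on averaging. If few survive, report the averaged distribution and expanded fraction.
7. Repeat some samples with threefold more DNA, which should leave real peaks in place. Check shares against known mixtures of two lengths, because longer alleles are underrepresented.

These replicate counts are starting suggestions. The direct evidence is thin and comes from capillary traces, so let your pilot show how large the variation is in your assay.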